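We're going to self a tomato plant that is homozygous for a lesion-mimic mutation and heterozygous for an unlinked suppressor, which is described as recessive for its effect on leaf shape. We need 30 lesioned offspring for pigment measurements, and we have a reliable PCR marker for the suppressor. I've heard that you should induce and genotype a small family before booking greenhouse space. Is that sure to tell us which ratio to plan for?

Yes, provided your controls form lesions, all three genotypes are represented, and the main sowing gets the same conditions. You will be seeing directly what the heterozygotes do. The leaf-shape description cannot tell you that, because a normally recessive mutation can suppress lesions with just one copy.

Grow the small family beside lesion-only mutants matched for age, light and day length. If those controls stay clean, correct the induction first. Then score and genotype every plant.

If only suppressor homozygotes stay clean, the lesioned fraction p is 0.75. If heterozygotes stay clean too, it is 0.25. For partial suppression, use p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two suppressor copies. A small family estimates those frequencies only roughly.

For about 97.5% confidence, choose N plants so that Np − 2√(Np(1−p)) reaches 30. That means 48 plants at 0.75, or about 165 at 0.25, plus extra seed for germination losses. Book the space once you know which applies, and genotype any clean plant you want to keep as a double homozygote.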